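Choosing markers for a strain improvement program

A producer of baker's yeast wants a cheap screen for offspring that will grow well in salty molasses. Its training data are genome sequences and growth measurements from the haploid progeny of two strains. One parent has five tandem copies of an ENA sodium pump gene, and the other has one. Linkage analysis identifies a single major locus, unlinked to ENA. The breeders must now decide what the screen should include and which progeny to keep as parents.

A screen built from significant peaks alone would omit ENA. That choice assumes that offspring with the five-copy parent's markers still have five copies. Tandem arrays can change size between unchanged markers, however, so a useful dosage effect may produce no peak, and a strain selected by those markers may lack the copies. The screen should therefore be designed after a direct test of dosage.

First, estimate copies in every phenotyped offspring, preferably from the culture tested. Divide mean deduplicated coverage of the repeat unit by coverage of single-copy flanks. All later decisions depend on this measurement.

Second, plot the estimates by haplotype and calculate f = (difference between class means)/(5 − 1). For a linear effect, marker mapping requires about 1/f² times the population needed under faithful inheritance. Examine subclones and array-spanning parental reads for variation that average coverage conceals.

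Third, tabulate copies against the major-locus allele, G, and phenotype all available combinations. Predictions for rare combinations will be weak.

Fourth, fit growth = a + b × copies + c × G + d × copies × G for each assay. With the favorable allele coded 1, b + d is the value of a copy in the background the breeders will keep, and b is its value in the other. Obtain confidence intervals for both, and fit copies as categories to locate any plateau.

Fifth, repeat the fit among carriers of the amplified haplotype, so that linked variants are not mistaken for dosage.

Sixth, compare otherwise identical clones with different counts, including one copy in the responsive background, and verify the counts during the experiment.

If copies help alongside the favorable allele, the screen needs a quantitative PCR count as well as the major-locus marker, and parents should be chosen on both. ENA can be omitted if a worthwhile gain is excluded. Evidence on how widely arrays change within crosses is limited, and where the second step shows faithful inheritance, a flanking marker adequately represents dosage in that population.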